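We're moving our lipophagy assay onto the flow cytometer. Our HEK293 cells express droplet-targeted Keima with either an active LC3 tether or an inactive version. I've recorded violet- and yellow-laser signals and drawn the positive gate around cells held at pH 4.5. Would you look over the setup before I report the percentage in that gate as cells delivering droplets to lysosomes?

Forced lipid uptake can blunt lysosomal acidification, so your gate may selectively miss active-tether cells. Image live samples of both populations with tagged LAMP1 and a lipid dye, and measure how many fully enclosed droplets exceed the 99th-percentile Keima ratio of neutralized controls. Also sort gate-negative cells and look for enclosed droplets there. If many go undetected, quantify delivery by enclosure and call the flow result acidification. Finally, test for cargo loss by exocytosis, using LAMP1 antibody on unpermeabilized cells and triglyceride measurements in cells and six-hour serum-free medium.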